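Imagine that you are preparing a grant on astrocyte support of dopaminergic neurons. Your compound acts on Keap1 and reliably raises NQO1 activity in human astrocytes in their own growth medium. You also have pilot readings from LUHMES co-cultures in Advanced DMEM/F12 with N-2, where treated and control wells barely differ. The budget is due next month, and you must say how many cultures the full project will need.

Most people would feed that tiny difference into a power calculator. But the true difference may be zero, because this medium can itself drive astrocytic Nrf2 to an apparent ceiling, even without neurons, cAMP or GDNF. So first treat astrocytes alone with vehicle or compound in growth medium, the pilot medium and Neurobasal/B-27. If the pilot medium raises vehicle activity and flattens induction, change the base. Try Neurobasal/B-27 first, checking differentiation and induction in co-culture, where it remains unproven. Then budget from the effect and variance you measure there.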